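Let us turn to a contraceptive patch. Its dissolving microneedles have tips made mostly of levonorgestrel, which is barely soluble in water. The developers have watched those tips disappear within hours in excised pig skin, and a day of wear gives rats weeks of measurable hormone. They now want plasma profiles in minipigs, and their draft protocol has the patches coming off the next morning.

That schedule could leave almost no depot. Tips must hydrate and detach, or they leave with the backing. In living minipigs, drug-rich tips can need days, probably because the skin supplies less water than buffer-soaked tissue. A second day may raise delivery severalfold or more. So pilot 24 hours, 48 hours and longer in live minipigs. Choose the shortest tolerated wear at which tips are gone, leftover drug levels off and plasma drug persists after removal. Evidence for two days is thin, so let your pilot decide.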